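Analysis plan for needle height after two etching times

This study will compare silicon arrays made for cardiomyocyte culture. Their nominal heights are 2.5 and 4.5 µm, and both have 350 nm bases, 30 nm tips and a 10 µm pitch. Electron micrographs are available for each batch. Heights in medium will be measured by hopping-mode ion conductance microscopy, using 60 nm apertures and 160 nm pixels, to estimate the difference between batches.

Detectability will be established before heights are compared. Wall angles, calculated as arctan[(base − tip)/(2H)] for height H, are about 4° and 2° from vertical, and the tips are below both aperture and pixel size. A vertical pipette may therefore reach its current setpoint only near the substrate, making both batches look flat. Such traces will not be scored as zero height or deconvolved.

Primary measurements will use a pipette and hopping axis inclined at θ = 40° above the substrate, allowing the walls to impede current. Hops of 8 µm will exceed the larger H/sin θ of 7 µm. Samples will be rotated to cover shadows of H/tan θ, up to 5.4 µm.

Step-like profiles will be slope-corrected and converted using height = w sin θ + u cos θ, with w back along the pipette and u perpendicular and upward. Batch means will then be compared.

Because evidence for this approach is slight, validation will include grid noise at 40°, agreement with the micrographs and inspection for contact damage afterward.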